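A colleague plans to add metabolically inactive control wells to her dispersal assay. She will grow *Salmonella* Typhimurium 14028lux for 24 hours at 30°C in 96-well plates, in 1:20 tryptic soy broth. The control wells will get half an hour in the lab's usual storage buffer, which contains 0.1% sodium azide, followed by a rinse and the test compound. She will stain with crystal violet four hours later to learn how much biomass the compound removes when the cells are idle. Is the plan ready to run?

The control needs a much higher dose, and the rinse has to go. Although 0.1% azide keeps stored reagents free of growth, fully suppressing this biofilm's luminescence, a proxy for metabolism, takes about 6% (w/v) for 2 hours. That is sixty times her dose. The block on dispersal also lifts when azide is removed, so even properly pretreated wells would stop serving as inactive controls after a rinse.

I would revise the plan as follows.

1. Expose spare biofilms to 0.5–10% azide beside azide-free medium, and read luminescence every 15 minutes. Keep these highly toxic solutions away from acids and drains.
2. Pretreat the assay wells at the lowest dose, and for the shortest time, that fully suppress the light.
3. Add compound or vehicle with azide still present. At 6%, the signal stays low for at least 4 more hours, and azide alone does not reduce biomass over the whole 6 hours.
4. Give a second pretreated set compound or vehicle in azide-free medium. Dispersal here shows that the block is reversible, although the cells may not have recovered completely.
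5. Stain separate wells at 2 and 4 hours, and compare each with its matched vehicle.
6. Take equimolar sodium chloride, 5.4% for 6% azide, through both luminescence and staining, and check survival with viable counts. Azide probably acts by stopping respiration, but this dose is also about 0.92 M sodium salt, which could itself dim the signal and hinder dispersal.

Nobody can assume that a lower dose blocks dispersal. She should accept one only if it silences the wells and reversibly blocks a compound known to need active cells.

If salt imitates azide, she should change to a low-salt means of arrest. If salt does nothing and her titration lands near 6%, she should pretreat with 6% for 2 hours and leave it in throughout treatment.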